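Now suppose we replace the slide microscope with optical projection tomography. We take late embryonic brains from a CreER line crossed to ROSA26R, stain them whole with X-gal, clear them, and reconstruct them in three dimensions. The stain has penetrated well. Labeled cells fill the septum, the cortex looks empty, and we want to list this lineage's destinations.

Scanning everything still cannot reveal an unlabeled descendant. Before excluding the cortex, ask whether Cre worked efficiently and early enough, and try neighboring tamoxifen days. Properly driven, ROSA26R covers most adult forebrain neurons.

How completely it does so differs from lab to lab. In Fgf8-CreER and Fgf17-CreER lineages, qualitative evidence suggests unexplained omissions even at this age. So when absence matters, test your own driver with Tau-lox-STOP-lox-mGFP-IRES-nLacZ too, holding age, dosing and imaging constant. You will lose sight of progenitors, but newly visible cortical neurons would suggest that ROSA26R misled you.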